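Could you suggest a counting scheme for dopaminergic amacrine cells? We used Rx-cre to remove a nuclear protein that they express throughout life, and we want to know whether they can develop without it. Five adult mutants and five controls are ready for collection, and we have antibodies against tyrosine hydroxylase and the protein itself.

Most people would compare whole-retina totals, but Rx-cre can delete fully in nasal retina and patchily elsewhere, so escaped cells can make an essential gene look optional. Dorsoventral sections would miss the best region altogether.

Mark orientation and side before enucleation, then stain wholemounts with both antibodies. Map deletion first, since evidence for the nasal bias is slim. Count every dopaminergic cell by quadrant, reporting fully deleted nasal retina separately against nasal controls. Check each remaining cell for the protein, because only negative cells show persistence without it.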